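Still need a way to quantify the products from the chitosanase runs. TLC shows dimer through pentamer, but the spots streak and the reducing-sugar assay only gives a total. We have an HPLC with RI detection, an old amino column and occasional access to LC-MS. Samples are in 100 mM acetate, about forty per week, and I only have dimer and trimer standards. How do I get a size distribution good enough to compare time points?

I would use the HPLC with RI detection for all forty samples and save the LC-MS for confirming peak identities. RI response per unit mass is similar across the series, so you can estimate tetramer and pentamer from the trimer calibration, which is good enough for comparing time points.

Test the old column with your standards first. Start with 70:30 acetonitrile and water, premixed, at 1 mL/min for a 4.6 mm column, with column and detector at 30 to 35 °C. RI needs isocratic elution, so move towards 65:35 if the pentamer is late and broad, or 75:25 if early peaks crowd. If the standards tail badly or give poor recovery, replace the column, ideally with a polymer-based amino one, which lasts longer.

Stop reactions consistently, for example with five minutes of boiling. Freeze-dry to concentrate the samples and remove much of the acetate, redissolve in water, and add an equal volume of acetonitrile. Spin out the precipitated polymer and protein, then inject 10 to 20 µL. Run a buffer blank to locate salt peaks, and spike one digest with standards to check recovery, since longer oligomers can precipitate too.

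Calibrate from about 0.5 to 10 mg/mL, correcting for the salt content if your standards are hydrochlorides. Report each size as a mass fraction of the measured oligomers, with tetramer and pentamer marked as trimer equivalents. Divide by molecular weight before comparing with your reducing-sugar totals. Include a frozen pooled digest in every batch to catch drift.

Use LC-MS once on an early and a late sample, because partly acetylated products can elute away from their size class. Don't treat raw ion intensities as proportions, as ionisation varies with length.

If RI proves too insensitive, batch the samples for HILIC-MS on an amide column with ammonium formate and follow each oligomer relative to the pooled digest. For cleaner TLC meanwhile, load less and try propanol, water and concentrated ammonia at 7:2:1.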